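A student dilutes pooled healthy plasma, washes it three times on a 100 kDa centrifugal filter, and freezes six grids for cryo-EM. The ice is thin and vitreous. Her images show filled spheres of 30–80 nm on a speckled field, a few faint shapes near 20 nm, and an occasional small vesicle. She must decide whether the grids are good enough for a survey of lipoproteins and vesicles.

**Should the grids pass?**

Yes. Discernible VLDL and occasional small vesicles are what good grids of this preparation show. Record the faint shapes as putative LDL.

**Why is LDL indistinct despite outnumbering VLDL?**

Even after washing, the filter retains immunoglobulins, fibrinogen and some albumin. These superimpose through the ice and obscure LDL, so counting visible particles skews sizes upward.

**Would a 35 nm size exclusion column reveal it?**

No. The column clears the background for VLDL and vesicles but also depletes LDL. To size LDL, pilot density ultracentrifugation or use NMR.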